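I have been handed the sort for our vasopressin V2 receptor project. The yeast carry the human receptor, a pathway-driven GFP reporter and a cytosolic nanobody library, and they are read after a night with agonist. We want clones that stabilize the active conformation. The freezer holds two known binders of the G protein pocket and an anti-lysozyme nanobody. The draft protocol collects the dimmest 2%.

Running that draft could throw away my best binders. Below saturation, output fold change is roughly surface receptor fold change times the fraction of signaling retained per receptor. A coexpressed stabilizer can apparently chaperone enough receptor to outweigh G protein competition, raising agonist output twofold to more than tenfold without changing baseline. Other pairs inhibit, and the evidence for enhancement is narrow, so I need to measure our direction.

I will put both binders and the anti-lysozyme control in the library vector, titrate agonist, and calculate background-subtracted binder-to-control ratios at zero and maximal agonist.

If the binders inhibit, the dim gate stands. If they enhance, I will collect bright cells where the benchmarks are most enriched, loosening the cutoff to retain twofold enhancers. I will then counter-sort without agonist for baseline cells.

Retransformed enhancers must reproducibly give about twice the maximal output with unchanged basal output. Afterward I will check whether surface receptor rises in step, test an unrelated receptor, and look for an agonist-affinity shift.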